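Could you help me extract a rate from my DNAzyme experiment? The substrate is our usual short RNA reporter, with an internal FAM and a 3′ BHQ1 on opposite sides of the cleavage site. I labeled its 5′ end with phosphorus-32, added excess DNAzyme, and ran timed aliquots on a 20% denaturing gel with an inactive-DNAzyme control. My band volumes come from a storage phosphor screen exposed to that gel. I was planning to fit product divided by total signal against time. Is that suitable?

Yes, that is the right quantity to fit. The deciding detail is how you detected the bands.

Reporters like yours need extra care when the gel is scanned for FAM fluorescence. Denaturing electrophoresis can remove most of BHQ1's quenching, with chemical modification the suspected reason, so the relative brightness of the bands must be calibrated in the gel itself. Your screen recorded radioactive decay. Each labeled substrate and each labeled 5′ fragment has one radioactive phosphate, whose signal is independent of the quencher's condition. The band volumes are already proportional to molar amounts on a common scale.

Here is how I would proceed.

1. Make sure the exposure is within the imager's linear range. If the strongest bands are saturated, expose the screen again for less time.
2. Use the inactive-DNAzyme lane to identify uncut RNA, and confirm that the faster band accumulates only with active DNAzyme.
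3. Draw consistent boxes around substrate and product, and subtract nearby background to obtain S and P.
4. Compute y = P/(P + S) for every aliquot, with no brightness weighting.
5. Fit y(t) = A × (1 − exp(−kt)), where A is the final cleaved fraction and k is the observed rate constant. Let A vary, since some RNA may never react. Include a starting offset if product is present at time zero.
6. Examine the residuals and confirm that your sampling covers both the rise and the plateau. Systematic deviations may mean that one exponential is inadequate.
7. Compare total counts among equally loaded lanes to catch sample loss, and repeat the reaction independently to estimate uncertainty.

Report k and A with the temperature, metal ion concentration and DNAzyme concentration, since the observed rate can depend on all three.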